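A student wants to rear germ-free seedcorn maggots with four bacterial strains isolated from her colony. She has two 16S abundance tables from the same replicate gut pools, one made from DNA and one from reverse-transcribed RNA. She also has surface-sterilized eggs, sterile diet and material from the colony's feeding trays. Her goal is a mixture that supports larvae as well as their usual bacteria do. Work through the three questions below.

1. Her key step is to choose the DNA table. Why, when DNA includes dead cells?

Inocula are mixed by cell number, whereas RNA reads also reflect ribosomes per cell, which vary with taxon and growth state. RNA can exaggerate the leader or favour another taxon altogether. The resulting ratios can make otherwise helpful strains worse for survival than no bacteria.

2. Suppose her four genera average 36%, 27%, 18% and 9% of DNA reads. How should she prepare one millilitre?

She divides each by their sum, 90%. After growing the strains separately and equalizing viable densities in nutrient-free buffer, she combines 400, 300, 200 and 100 microlitres. Plate counts from the feeding trays set the total dose.

3. How can she tell whether it works?

Evidence is limited and differs among laboratories, so she must compare survival and weight with natural-community and germ-free controls, using dishes as replicates. Survival below the germ-free control signals harm. If larvae fare badly, she should try reducing the dominant strain before changing membership.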